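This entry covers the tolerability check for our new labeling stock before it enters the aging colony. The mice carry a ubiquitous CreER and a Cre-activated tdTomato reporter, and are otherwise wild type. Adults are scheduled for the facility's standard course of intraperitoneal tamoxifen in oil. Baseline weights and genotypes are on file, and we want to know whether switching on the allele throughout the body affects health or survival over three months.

Identically injected controls account for harm that a procedure causes by itself, but they miss harm that needs the procedure and the genotype together. This matters when an induced allele primes p53, as E3-dead MDM2 does. Intraperitoneal tamoxifen in oil can then damage the intestine in mutants only, and subcutaneous dosing is needed to learn whether the genotype is survivable.

The allele in this stock makes a fluorescent protein and leaves p53 regulation intact. There is no heightened stress response for the injection to provoke, so use the intraperitoneal course as scheduled.

1. Assign reporter-positive mice and littermates carrying CreER alone, along with Cre-negative animals. These groups separate effects of the reporter from those of Cre activity and tamoxifen.
2. Balance the groups for age and sex, because both influence weight and the response to treatment.
3. Divide the approved dose by the stock concentration to obtain the volume. For example, 2 mg from a 20 mg/mL stock is 100 µL. Use one batch for everyone so that exposure is consistent.
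4. Inject all groups intraperitoneally on the same days. Any passing effect of the drug or handling should then appear across the groups.
5. Weigh daily through dosing and recovery, then weekly, and apply the usual humane endpoints. Even an ordinary line can suffer a misplaced injection.
6. Check fluorescence in the tissues of interest in a subset after induction, and in the remainder at the end. Good health is informative only if the allele was switched on and labeled cells persisted.
7. Log hernias in males separately, since these can follow tamoxifen in any genotype.

Compare weights and survival between the groups in the normal way. If well-labeled mice do as well as their controls, release the stock to the aging colony.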